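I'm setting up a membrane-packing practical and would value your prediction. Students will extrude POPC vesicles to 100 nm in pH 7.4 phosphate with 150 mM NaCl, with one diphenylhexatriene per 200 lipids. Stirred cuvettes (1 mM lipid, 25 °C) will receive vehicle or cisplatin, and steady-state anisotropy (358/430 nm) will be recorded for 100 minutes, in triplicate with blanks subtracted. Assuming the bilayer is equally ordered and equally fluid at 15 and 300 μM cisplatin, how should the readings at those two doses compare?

If the two doses gave different anisotropies despite identical packing, with clean blanks and a steady vehicle trace, the likeliest hidden cause would be the probe's lifetime. Steady-state anisotropy depends on how far DPH rotates before emitting, so a quencher can raise it without changing the lipid. Neither control would reveal this, because blanks lack the probe and the vehicle lacks platinum.

Could cisplatin quench enough? With a lifetime of roughly 8 to 10 ns, even diffusion-limited quenching by 300 μM drug would shorten it by only about 3%. Starting from an anisotropy near 0.1, that would add roughly 0.002, whereas a convincing shift of 0.01 would need shortening of around 15% or more. Even the 3% is generous, because DPH is buried among the acyl chains and cisplatin strongly prefers water. Accumulation at the membrane could change the argument, but 150 mM chloride keeps most of the drug in its neutral dichloro form, and zwitterionic POPC offers little attraction for the small aquated fraction over 100 minutes.

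Absorption by the drug could also escape the blanks. However, cisplatin absorbs only weakly at 358 nm, giving roughly 0.01 absorbance units per centimetre at your top dose, and less at 430 nm. That slight dimming affects both polarisations equally and cancels in the ratio. Scattering from the vesicles is shared by both doses.

I would expect the 15 and 300 μM readings to be the same within measurement noise, at roughly 0.1, and to track the vehicle throughout the 100 minutes. Any optical effect of cisplatin should be too small for the students to resolve, so the practical can run as planned.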